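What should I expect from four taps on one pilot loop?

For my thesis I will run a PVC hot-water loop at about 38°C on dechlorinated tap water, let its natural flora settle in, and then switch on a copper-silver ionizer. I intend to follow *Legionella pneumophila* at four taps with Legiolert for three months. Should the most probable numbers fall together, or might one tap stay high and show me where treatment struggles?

One tap might stay high, but the trays alone won't tell you that treatment is struggling there. In warm, low-chlorine recirculating plumbing, false positives can saturate one tap's trays again and again while another tap gives real positives. Plotted as most probable numbers (MPNs), that looks just like a stubborn hot spot, and you could wrongly conclude that the ionizer failed.

Other bacteria reacting with the kit's substrate are the likely cause. Don't count on seeing it, since the location-specific pattern is known from only one port on a copper-silver PVC loop. Your rig is similar enough that you should plan the following checks.

1. Confirm all four taps at the start. This matters most, because a pass at one tap does not carry over to its neighbors. Later, confirm any tray that is saturated, unexpected or central to a thesis conclusion.
2. Before throwing those trays out, choose five to ten positive wells from each with a random number generator, and run *L. pneumophila* qPCR on their contents.
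3. Include an aliquot spiked with *L. pneumophila*. If the spike fails, you can't interpret the negatives, so dilute or purify the well contents and try again.
4. If you can afford an independent comparison, collect 1 L and pass 850 mL through a 0.45 µm filter. Use the concentrate for qPCR and for buffered charcoal yeast extract plates, both unheated and after 50°C for 30 minutes. Incubate at 36°C for 5 days. Full trays with no *L. pneumophila* on the plates point to interference.

Expect this to tell you which numbers to trust, without repairing the bad ones. A tap with false positives may still harbor the pathogen, and qPCR can't separate survivors from killed cells.

For taps that confirm consistently, report the MPN and move to spot checks, rechecking once the ionizer is on. For a tap whose wells fail despite a working spike, flag the MPN as unreliable, go on confirming its trays, and base your verdict on plates and confirmed results.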